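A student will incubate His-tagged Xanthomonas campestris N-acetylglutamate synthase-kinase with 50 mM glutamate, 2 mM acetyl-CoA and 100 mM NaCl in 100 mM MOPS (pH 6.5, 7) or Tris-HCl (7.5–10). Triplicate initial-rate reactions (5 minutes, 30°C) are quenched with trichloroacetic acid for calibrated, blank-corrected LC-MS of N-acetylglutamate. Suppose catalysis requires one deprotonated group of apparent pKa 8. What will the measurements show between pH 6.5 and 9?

The acetyl group starts on acetyl-CoA, which can be lost to hydrolysis or reaction with Tris, both faster at high pH. To flatten the curve, these routes would have to remove much of the 2 mM supply within five minutes. At 30°C and pH 9 or below, a rough estimate is a few percent at most, provided acetyl-CoA is added fresh. Uncatalysed transfer to glutamate also rises with pH, but enzyme-free blanks at each pH subtract it.

Once formed, N-acetylglutamate could be consumed by the kinase domain of this bifunctional enzyme. That reaction requires ATP, however, and none is supplied. Trichloroacetic acid then precipitates the protein and leaves the small, polar product in solution, where its amide bond survives ordinary cold handling. Calibrated LC-MS should therefore report the amount made.

The remaining concern is that MOPS is used only at the two lowest pH values, so a buffer effect could resemble a pH effect. MOPS is generally a weakly interacting buffer, and any modest effect would appear as a step between pH 7 and 7.5. Erasing even that interval's rise would take roughly 2.6-fold stimulation, and it could not explain the nearly fourfold rise expected within Tris alone. Running both buffers at pH 7.5 would reveal any offset.

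The measured rate should thus follow the deprotonated fraction, 1/(1 + 10^(8 − pH)). This gives about 3% of the limiting rate at pH 6.5, 9% at 7, 24% at 7.5, 50% at 8, 76% at 8.5 and 91% at 9. N-acetylglutamate production will rise sigmoidally by roughly thirtyfold, most steeply around pH 8, and begin to level off by pH 9.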